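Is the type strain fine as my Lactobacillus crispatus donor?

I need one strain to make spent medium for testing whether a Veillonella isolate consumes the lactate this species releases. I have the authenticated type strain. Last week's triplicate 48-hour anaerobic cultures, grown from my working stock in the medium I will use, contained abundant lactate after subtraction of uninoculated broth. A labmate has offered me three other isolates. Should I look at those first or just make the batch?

You have already measured net lactate from the very stock and medium you will use, so make the batch.

Type strains mislead when they have lost the function under study. The cautionary example is Gardnerella vaginalis ATCC 14018, with an early stop codon in the pyruvate formate-lyase gene and no detectable formate output. Choosing it over a secretor such as UPII 315-A would leave a formate-consuming partner without that substrate. This is why function has to be established before type status counts. Your blank-corrected measurement establishes it for the only product you are asking about, and screening three more donors would not change the decision.

Grow the batch under last week's conditions and filter-sterilize it. Check the pH and adjust it to suit Veillonella, since lactobacillus supernatant is acidic. Split it into inoculated and mock-inoculated replicates, incubate them together anaerobically, and compare lactate and pH. Allow about five days if the recipient is slow. A fall in lactate relative to the mock indicates consumption.

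Your labmate's isolates will become useful if you later want typical yields for the whole species.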